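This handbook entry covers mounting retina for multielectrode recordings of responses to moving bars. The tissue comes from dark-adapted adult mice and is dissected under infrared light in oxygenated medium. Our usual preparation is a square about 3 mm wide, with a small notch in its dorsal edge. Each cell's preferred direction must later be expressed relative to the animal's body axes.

1. Confirm the species before cutting. Chick retina needs a rounded piece from never-folded tissue, because corners there tend to trigger waves of spreading depression. This tissue is mouse, which does not normally need rounding.
2. Cut the usual square with clean strokes, since extra trimming would only cost tissue and add handling.
3. Make the dorsal notch, because preferred directions need an anatomical reference.
4. Mount the piece ganglion cells down for good electrode contact, and note the notch's position.
5. Confirm stable flash responses as a routine health check, then present the bars.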